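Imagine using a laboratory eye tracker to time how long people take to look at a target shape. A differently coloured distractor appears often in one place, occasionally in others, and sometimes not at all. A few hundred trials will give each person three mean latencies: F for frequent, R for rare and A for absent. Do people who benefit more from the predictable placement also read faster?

Each mean contains sampling error. Suppression, R − F, cancels general speed but accumulates two errors. Averaging across people shrinks these, whereas individuals keep theirs. In online keypress search, individual scores are unreliable, especially without outliers.

So correlate half-session scores from random splits and apply 2r/(1+r), with and without bivariate outliers. Noise caps the expected correlation at √(suppression reliability × reading reliability).

Capture, R − A, inherits the same error in R, adding positive covariance. Giving each score its own half of the rare trials removes that term.

If the cap is undetectably low, improve the measurement. Otherwise, report the reading correlation both raw and controlling for capture, using those separated scores.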